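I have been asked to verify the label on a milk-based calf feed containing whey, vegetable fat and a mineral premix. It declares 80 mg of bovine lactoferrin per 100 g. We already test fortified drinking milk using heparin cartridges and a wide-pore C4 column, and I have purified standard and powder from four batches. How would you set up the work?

Most analysts would begin with 0.2 M phosphate at pH 8, and it may well work. However, feed components may retain lactoferrin, and calcium inhibits its binding to heparin. A calibration curve corrects neither loss, so let measured recovery decide your buffer.

1. Weigh portions with and without added standard, choosing spikes around your label value, such as 40, 80 and 160 mg/100 g.
2. Homogenise in warm phosphate, check the pH and centrifuge. Extract the residue again and pool the liquids.
3. Confirm that standards bind at your phosphate strength. Load a known volume of aqueous extract, wash, and elute with buffer containing 1 M NaCl.
4. Run the C4 separation with water and acetonitrile, both containing 0.1% trifluoroacetic acid. Measure at 280 nm against 10–250 µg/mL standards, with r² of at least 0.995.
5. Calculate mg/100 g as C × V × D / (10 × m). C is eluate concentration in µg/mL, V is eluate volume in mL, D is total extract volume over volume loaded, and m is grams of feed.
6. Subtract the unspiked result from each spiked result and divide by the addition. If about 90% or more returns, keep this procedure.
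7. If less returns, spike a finished extract too. Good recovery there points to extraction losses, while poor recovery implicates capture.
8. To improve low recovery, make fresh phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. Test them together, because single additions can hide the benefit. Adjust to pH 6.0 last, since the mixture recovers less as pH rises. Use two or three extractions at your content.

Laboratories have had mixed results with plain phosphate, and the alternative has narrow support from dairy foods, so repeat the spikes after switching. Report heparin-binding lactoferrin, as protein denatured during manufacture may go uncounted even when fresh spikes recover well.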